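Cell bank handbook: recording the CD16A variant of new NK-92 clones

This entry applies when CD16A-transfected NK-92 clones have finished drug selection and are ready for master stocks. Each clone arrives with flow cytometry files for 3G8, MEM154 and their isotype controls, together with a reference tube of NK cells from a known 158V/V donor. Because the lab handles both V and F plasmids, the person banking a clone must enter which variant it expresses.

1. Confirm surface expression by dividing the 3G8 geometric mean fluorescence by the isotype value. This only approximates density, because 3G8 somewhat favors V.
2. Enter "CD16A-positive by 3G8; residue 158 undetermined." Never enter F because MEM154 is dim. V transfectants can be dim too, probably because they display much less receptor than blood NK cells, although that explanation is unproven. A bright donor tube does not establish sensitivity on a clone.
3. Sequence amplified cDNA across residues 48 and 158. A verified construct sequence is acceptable, but cDNA shows what the clone actually transcribes.
4. Include parental cells, because they retain endogenous FCGR3A, and a reaction lacking reverse transcriptase, because contaminating DNA can also amplify.
5. Deep-sequence clones given both plasmids, since the variants may be unequally expressed.
6. Cite MEM154 only if sequence-verified V and F transfectants, stained alongside and matched for host, culture and approximate 3G8 signal, separate reproducibly. Without that separation, a faint signal tells you nothing.
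7. Label the vials from the sequence. Faint MEM154 is no reason to reject a V clone.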